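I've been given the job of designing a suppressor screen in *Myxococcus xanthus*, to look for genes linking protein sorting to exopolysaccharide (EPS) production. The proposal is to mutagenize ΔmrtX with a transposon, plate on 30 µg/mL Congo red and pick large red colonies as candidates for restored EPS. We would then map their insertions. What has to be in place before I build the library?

The whole screen assumes that there's an EPS defect to suppress. But ΔmrtX stains normally with calcofluor white and trypan blue, and Congo red at this concentration inhibits it more than its parent. My large red colonies might just tolerate the dye better. Rescue by *mrtX* wouldn't validate the screen either, since that brings back dye resistance.

So I'll test the premise first. The parent, our ΔmrtX stock and ΔpilA will go onto 0.5% CTT soft plates (0.5% agar), as 20 µL spots at 3 × 10^8 cells/mL. I'll use 20 µg/mL trypan blue, 50 µg/mL calcofluor white and no dye, on separate plates, for five days at 33°C.

I can't take tolerance of those dyes for granted, so each strain must grow comparably with and without them before I read color or ultraviolet fluorescence. If one inhibits, I'll try less of it.

Only weak staining in well-grown spots, reversed by complementation, would justify the library. If staining is normal, I'll report no detectable EPS defect and shelve the screen.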